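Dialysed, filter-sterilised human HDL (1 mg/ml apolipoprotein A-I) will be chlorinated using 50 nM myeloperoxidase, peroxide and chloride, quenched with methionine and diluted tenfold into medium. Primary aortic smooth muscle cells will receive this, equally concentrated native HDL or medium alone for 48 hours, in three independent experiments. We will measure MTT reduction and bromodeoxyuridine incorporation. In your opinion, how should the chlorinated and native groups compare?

The comparison depends on what reaches the cells. Apolipoprotein A-I at 1 mg/ml is about 36 μM, so the cultures receive 3.6 μM, or 100 μg/ml, a concentration at which HDL is biologically active. Myeloperoxidase falls to 5 nM, roughly 0.7 μg/ml, or one enzyme per 700 apolipoprotein molecules.

That carried-over enzyme is absent from the native group and could conceivably affect growth itself. Substantial harm, however, would require continuing oxidant production, and therefore peroxide. The peroxide dose is unstated, but a typical few hundred micromolar would be consumed in roughly ten to twenty minutes by 50 nM enzyme turning over about ten times per second. Afterwards, the partly inactivated enzyme has only the trickle of peroxide generated by cells and medium. Any hypochlorous acid formed meets the diluted quench and the medium's own methionine and other scavengers, which greatly outnumber it. Noncatalytic effects of 5 nM enzyme are possible, but are unlikely to rival extensive modification of the HDL.

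Leftover peroxide deserves separate thought, because methionine removes hypochlorous acid and chloramines much faster than it removes peroxide. Yet even 10% remaining from 300 μM would give only 3 μM after dilution, which cells clear readily. It would matter only if the reaction had largely stalled.

The main difference should therefore be the HDL itself. Several oxidant equivalents per apolipoprotein are enough to oxidise methionines, modify tryptophans and tyrosines, and impair lipid transport and receptor-mediated signalling. Native HDL tends to support smooth muscle cell growth and survival, and this damage should weaken that support.

The chlorinated group should most likely show lower MTT reduction and lower bromodeoxyuridine incorporation than the native group, falling towards the medium-only level, or somewhat below it if oxidation is heavy. The size depends on peroxide dose and serum content, but the difference can reasonably be attributed to HDL modification.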